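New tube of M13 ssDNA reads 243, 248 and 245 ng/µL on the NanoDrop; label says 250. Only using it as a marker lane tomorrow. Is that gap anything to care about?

No, that gap is nothing to care about. Your readings average about 245 ng/µL, only 2% below the label, which is within normal NanoDrop and pipetting error and far less than you could see on a gel. Treat it as 250 ng/µL.

For tomorrow, 100 to 200 ng should give a clear band with ethidium bromide, or about 20 to 50 ng with SYBR Gold. Go toward the upper end with ethidium, since it stains ssDNA less brightly than duplex. A tenfold dilution in TE gives you 25 ng/µL and saves pipetting fractions of a microlitre.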